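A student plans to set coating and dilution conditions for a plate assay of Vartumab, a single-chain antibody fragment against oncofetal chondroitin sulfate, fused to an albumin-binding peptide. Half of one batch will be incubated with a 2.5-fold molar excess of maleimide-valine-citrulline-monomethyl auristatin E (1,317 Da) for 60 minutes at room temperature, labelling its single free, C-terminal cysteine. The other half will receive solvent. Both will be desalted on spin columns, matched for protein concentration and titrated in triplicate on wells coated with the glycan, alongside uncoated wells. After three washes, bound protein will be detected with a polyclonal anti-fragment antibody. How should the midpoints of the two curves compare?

The two midpoints should be about the same. The conjugate and the solvent-treated fragment should give nearly overlapping curves, with little signal on the uncoated wells.

The natural question is whether a hydrophobic linker-drug could block or distort the binding site of such a small protein. For that to happen, it would need to sit on or near the binding loops, disturb the fold, or be present in enough copies to make the protein aggregate. Those are real risks when several drug molecules are attached at scattered lysines, or when structural disulfides are opened to provide attachment sites.

Here the maleimide reacts with one free cysteine at the C-terminus. The C-terminal end of a variable domain lies on the opposite side from its antigen-binding loops, so the drug hangs from a tail well away from the surface that meets the glycan. The internal disulfides do not react with maleimide, and a 2.5-fold excess for an hour near neutral pH should give very little lysine labelling. Each molecule therefore gains at most about one 1.3 kDa group, roughly 4 to 5% of the mass of a fragment of around 30 kDa. That is unlikely to shift binding by more than the ordinary variation of a plate titration.

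The readout should also treat the two samples alike. They come from one batch, go through the same incubation and desalting, and are matched for protein concentration. The polyclonal antibody recognises many sites on the fragment, so covering a small patch at the tail should barely affect detection.

The student can use the same glycan coating and the same dilution series for both, for example threefold steps running from background to saturation. After subtracting the uncoated-well signal and fitting each curve, the ratio of the midpoints should be close to one.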